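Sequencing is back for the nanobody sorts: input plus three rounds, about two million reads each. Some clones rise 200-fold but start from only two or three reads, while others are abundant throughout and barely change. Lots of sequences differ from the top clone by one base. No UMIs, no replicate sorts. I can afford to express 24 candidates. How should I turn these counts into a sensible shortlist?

Rank sequence families by sustained enrichment, trusting well-counted rounds most. Merge and quality-filter reads, then collapse rare one-base neighbors into their parent, since most are PCR or sequencing errors. Keep any that change an amino acid and consistently outgrow the parent. Translate and cluster by CDR3.

Convert counts to frequencies, add a pseudocount, and require about 100 reads in round three. A 200-fold rise from two reads is very imprecise, so judge those clones on rounds one to three.

I'd express 16 steady risers from different families, four rare but sharply rising clones, two promising variants of the top clone, and two abundant flat ones, which could be modest binders or passengers. Break ties against unpaired cysteines and CDR glycosylation sites. Enrichment doesn't establish affinity, so test binding alongside an irrelevant antigen.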